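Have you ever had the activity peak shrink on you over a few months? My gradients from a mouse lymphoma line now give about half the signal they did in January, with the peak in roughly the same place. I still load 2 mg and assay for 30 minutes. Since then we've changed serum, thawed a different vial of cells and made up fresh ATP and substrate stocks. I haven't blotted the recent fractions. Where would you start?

I would start with the ATP and substrate stocks, because they are the quickest to test and an unmoved peak suggests that the gradient is working. Assay one active fraction with old and new substrate (or an independent lot), alongside free AMC at January's reader settings.

These are the causes I would consider, in order:

- The substrate may be weaker than intended or partly precipitated. If the comparison shows this, remake it in dry DMSO. If free AMC also reads half its former value, check the reader gain and lamp.
- The ATP may be degraded or not neutralized, destabilizing 26S during the spin. Look for a larger 20S shoulder, and remake the stock at pH 7, using 1 to 2 mM with 5 mM MgCl2 in both lysis and gradient buffers.
- The new vial or serum may have changed proteasome content. Test for mycoplasma, harvest at January's density, and compare an early vial in both sera if you can.
- You may be loading less than you think, so check the protein assay with fresh standards.

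Next, blot recent fractions and input lysate for a 20S alpha subunit and a 19S subunit, beside January material if any remains. Unchanged protein points to the assay, a shift towards free 20S points to ATP, and less overall points to cells or loading. Freeze aliquots of a good lysate as a reference for future runs.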